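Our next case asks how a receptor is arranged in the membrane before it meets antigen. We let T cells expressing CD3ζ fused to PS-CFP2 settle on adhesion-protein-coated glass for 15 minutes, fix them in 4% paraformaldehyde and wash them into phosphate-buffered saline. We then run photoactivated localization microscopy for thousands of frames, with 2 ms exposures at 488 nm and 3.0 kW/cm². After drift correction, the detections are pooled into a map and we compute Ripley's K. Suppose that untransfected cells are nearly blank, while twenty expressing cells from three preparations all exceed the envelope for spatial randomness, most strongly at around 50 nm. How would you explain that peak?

We pooled detections, but the randomness envelope assumes that every point is independent. One PS-CFP2 molecule can stay bright for several 2 ms frames, go dark and return, sometimes seconds later. Each appearance is placed with an error of roughly 15 to 30 nm, so a single fixed molecule becomes a small cloud of points. Could that explain our peak? Even a few detections per molecule would suffice, and the excess would be strongest at a few times the localization error, just where we see it. Blank untransfected cells exclude background, and agreement across twenty cells shows reproducibility, but every expressing cell shares the same blinking.

We should therefore expect this peak even from randomly scattered receptors, and cannot take it as evidence of nanoclusters. Real clustering could still lie beneath it. To find out, we would measure blinking of isolated PS-CFP2 under identical conditions and simulate random receptors with those statistics, allowing for two ζ chains per complex. Only an excess over that envelope would support clustering before antigen encounter.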